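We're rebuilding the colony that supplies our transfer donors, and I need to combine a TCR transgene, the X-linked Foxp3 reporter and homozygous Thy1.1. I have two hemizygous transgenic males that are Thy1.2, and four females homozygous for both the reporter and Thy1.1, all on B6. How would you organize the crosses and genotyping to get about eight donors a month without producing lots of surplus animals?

Set up two trios, each with one male and two females. All sons will carry the reporter and be Thy1.1/1.2. Keep two or three transgenic sons and cross them to reporter/Thy1.1 females from the other trio, or younger equivalents. Every pup will now be homozygous or hemizygous for the reporter, and a quarter will be transgenic and Thy1.1 homozygous, giving your first donors in about six months.

Then breed those males to nontransgenic females homozygous for both markers. Half the pups will be donors, so three or four females should supply eight a month. Double that if you need only females, since female recipients can reject male cells.

Genotype the transgene by ear-punch PCR, and stain second-generation blood for Thy1.1 and Thy1.2. After that, only the transgene needs typing.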